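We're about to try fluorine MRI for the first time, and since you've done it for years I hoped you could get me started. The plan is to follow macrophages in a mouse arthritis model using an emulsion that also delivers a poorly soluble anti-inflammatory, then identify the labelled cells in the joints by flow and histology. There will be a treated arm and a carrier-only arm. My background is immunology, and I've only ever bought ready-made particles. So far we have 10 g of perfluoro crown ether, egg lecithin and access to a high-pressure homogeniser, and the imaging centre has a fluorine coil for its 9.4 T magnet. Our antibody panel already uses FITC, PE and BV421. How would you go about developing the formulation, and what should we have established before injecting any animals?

I'd develop a drug-free emulsion first, then tackle loading, which is the hard part because perfluoro crown ether dissolves almost no conventional drugs. Yours must sit in the lecithin or an added oil, so measure its solubility in medium-chain triglycerides and check that a dose fits into 100 to 200 µL.

Start with 10 to 20% w/w crown ether and 3 to 4% lecithin in 2.5% glycerol, adding around 5% oil if needed. Dry the lecithin to a film with any drug and about 0.1 mol% DiD, which reads in your free APC channel. Hydrate, add the crown ether, premix at high shear and homogenise for about ten passes at 1,000 bar with cooling. Check the machine's minimum volume and practise with cheaper perfluorooctyl bromide, since each 10 g batch uses 1 to 2 g of your stock.

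Before committing to DiD, compare fluorescence across dilutions of otherwise identical drug-loaded and drug-free emulsions. A drug sharing the droplets can dim a dye even when their spectra are far apart, making your treated arm seem to take up less. Curcumin can dim DiD yet spare the closely related DiR, but your drug may behave differently. If the curves differ beyond batch variation, test DiR, provided your instruments can read it, or calibrate each formulation separately.

Aim for 120 to 180 nm and a PDI below 0.2, then sterile filter. Before injecting, establish endotoxin levels, drug and fluorine content after filtration, stability in storage and in serum at 37 °C, and drug release. Look for crystals by polarised microscopy. Also spin down the dense droplets and assay both fractions, because excess lecithin forms liposomes that carry dye and drug without fluorine.

In cultured macrophages, compare viability, activation and uptake for both formulations. If the drug changes phagocytosis, a weaker joint signal could be mistaken for fewer macrophages. Have the imaging centre measure relaxation times and the detection limit on a dilution series, then pilot a few arthritic mice, imaging 24 to 48 hours after intravenous injection beside a reference tube. Injectable anaesthesia avoids isoflurane's fluorine signal, and frozen sections preserve DiD, which paraffin processing extracts.

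If loading is poor or uptake differs between arms, give the drug separately and use one tracer emulsion throughout, checking macrophage numbers by flow.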